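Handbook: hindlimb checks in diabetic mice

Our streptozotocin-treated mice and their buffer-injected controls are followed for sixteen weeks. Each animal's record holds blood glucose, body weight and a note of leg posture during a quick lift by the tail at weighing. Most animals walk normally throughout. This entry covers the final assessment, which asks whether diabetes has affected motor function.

1. Obtain approval for prolonged tail suspension, because it is stressful. Exempt mice that already clasp on lifting.
2. Film six minutes of suspension without a break, using a fixed support and a belly-on view. Stop for distress. Duration matters most, because mildly affected legs can stay apart for the first minute or two, long after a quick lift has ended. Most healthy mice stay spread to the end.
3. With treatment concealed, measure the angle between the hindlimbs at 1–2 and 4–5 minutes, using landmarks chosen beforehand. An angle captures narrowing that never becomes a clasp.
4. Compare groups using one mean per mouse per window. Give priority to the later window, where a mild deficit is more likely to show.
5. Graph every minute as well, since these windows were borrowed from one genetic model and may not fit diabetes.
6. Check rotarod performance and nerve conduction, because closure has other causes and normal posture cannot rule out nerve damage. Enter the suspension time beside every negative finding.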